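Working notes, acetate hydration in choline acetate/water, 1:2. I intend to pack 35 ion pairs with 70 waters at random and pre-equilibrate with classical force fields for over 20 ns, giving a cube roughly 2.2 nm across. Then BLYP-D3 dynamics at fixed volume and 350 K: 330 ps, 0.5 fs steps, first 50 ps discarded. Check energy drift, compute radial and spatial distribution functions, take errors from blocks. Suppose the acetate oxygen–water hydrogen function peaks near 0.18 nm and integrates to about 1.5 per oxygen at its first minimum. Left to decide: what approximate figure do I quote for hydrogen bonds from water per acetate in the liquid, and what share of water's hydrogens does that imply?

Integrating the radial distribution function to its first minimum, with the appropriate number density, gives the average number of water hydrogens in contact with one acetate oxygen. A peak near 0.18 nm is a normal strong hydrogen-bond distance, and contacts this short are mostly close to linear, so the integral is a good hydrogen-bond count. Acetate has two equivalent oxygens, and a hydrogen rarely lies within that distance of both, so their counts can be added.

That gives 2 × 1.5 = 3 bonds per acetate. The 35 acetates therefore accept about 105 bonds from the 140 hydrogens on 70 waters, or 75%.

Could a small, short BLYP-D3 run at 350 K give an arrangement unlike the real liquid's? That would matter for long-range structure or transport, but this is a first-shell count. The cutoff of roughly 0.25 nm is far below the 1.1 nm half-width of the box, and the composition and volume give a sensible density of about 1.1 g/cm³. The long classical run mixes the components, and 280 ps of production averaged over 70 oxygens allows local hydrogen bonds to relax and be sampled. Water's preference for a charged carboxylate is strong, and only four water hydrogens are available per acetate, which limits how far the count can move. The functional tends to overstructure hydrogen bonds slightly, while the raised temperature loosens them. I would roughly expect shifts of a few tenths of a bond per acetate, too little to alter a rounded figure.

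I will quote about three hydrogen bonds from water per acetate, implying that roughly three quarters of water's hydrogens are donated to acetate, and give the temperature and block error alongside. The remaining quarter, about one hydrogen per ion pair, bonds to other waters or choline's hydroxyl oxygen, or is momentarily free.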